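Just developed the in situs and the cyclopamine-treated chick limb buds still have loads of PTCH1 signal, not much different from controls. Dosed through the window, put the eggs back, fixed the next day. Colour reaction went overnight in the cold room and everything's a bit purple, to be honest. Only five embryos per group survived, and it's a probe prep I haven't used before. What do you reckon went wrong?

My best bet is background masking any difference, given that everything is purple.

1. The colour may be overdeveloped or the probe sticky. Real PTCH1 is strongest posteriorly, so uniform purple suggests background. Wash in methanol and look again. Next time, watch development at room temperature, with a sense control and a proven probe.
2. The drug may not have reached the limb, which is likelier if both groups retain a crisp posterior domain. Apply about 5 µl of fresh 1 mg/ml cyclopamine complexed with cyclodextrin, directly over the bud beneath the opened membranes.
3. Signalling may have recovered overnight, so fix some at 6 to 8 hours.

Five per group should reveal strong inhibition. If staining stays ambiguous, run PTCH1 and GLI1 qPCR on freshly treated buds.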